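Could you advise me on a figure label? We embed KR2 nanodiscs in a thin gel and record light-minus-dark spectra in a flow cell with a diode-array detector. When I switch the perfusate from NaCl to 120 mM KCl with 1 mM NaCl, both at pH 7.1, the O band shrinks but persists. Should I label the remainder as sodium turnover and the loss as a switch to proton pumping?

Perfuse 120 mM N-methyl-D-glucamine chloride with the same 1 mM NaCl, pH and ionic strength before choosing either label. KR2 cannot transport this bulky cation, whereas it pumps potassium weakly. So little sodium gives almost no O near neutrality, and any excess in KCl over this baseline points to potassium.

Drop the proton label unless electrical measurements support it, since O amplitude can vary while transport stays the same. Reports from different groups conflict, so check that your band grows when you raise potassium at constant sodium and ionic strength.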